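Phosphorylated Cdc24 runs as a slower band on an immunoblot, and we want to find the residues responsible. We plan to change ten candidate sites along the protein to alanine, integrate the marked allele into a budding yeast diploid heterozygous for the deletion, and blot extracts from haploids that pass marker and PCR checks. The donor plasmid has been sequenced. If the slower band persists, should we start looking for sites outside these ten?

Work backwards from the band. It persists if the protein still has residues whose modification slows it. These could lie outside your ten, or they could be candidates that were never replaced. Only the strain's sequence can exclude the second explanation, because marker and PCR checks place the insert and the donor sequence describes the starting DNA.

That explanation is a live one for CDC24. Integration of dispersed substitutions can leave haploids wild type at one or both of the two sites nearest the 5′ end, with the downstream changes intact.

So extract genomic DNA from every haploid to be blotted, sequence the complete allele, and check all ten codons against the donor. Any unchanged site stays on the candidate list.

Should that keep happening, introduce the full allele into the diploid on a centromeric plasmid, sporulate, and collect haploids with the deletion and plasmid. Improved retention is not established, so sequence them as well, and blot them beside wild type on the same vector. Widen the search when the shift survives in a strain with ten verified alanines.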